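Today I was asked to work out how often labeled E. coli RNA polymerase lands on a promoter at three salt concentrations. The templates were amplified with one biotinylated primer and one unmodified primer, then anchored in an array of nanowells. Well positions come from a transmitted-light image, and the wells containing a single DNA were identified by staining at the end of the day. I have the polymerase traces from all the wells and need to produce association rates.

Could anything besides DNA be drawing polymerase to the occupied wells? I would worry if the templates carried a mapping dye, since that can attract a protein's label and leaves remnants even after bleaching. I would then cut it off before adding protein. But neither primer was fluorescent, and staining came after the movies, so no such dye was present during binding. I will proceed normally, calculating arrivals per unit of unbound time, subtracting the rate in empty wells, and dividing by polymerase concentration for each salt condition.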